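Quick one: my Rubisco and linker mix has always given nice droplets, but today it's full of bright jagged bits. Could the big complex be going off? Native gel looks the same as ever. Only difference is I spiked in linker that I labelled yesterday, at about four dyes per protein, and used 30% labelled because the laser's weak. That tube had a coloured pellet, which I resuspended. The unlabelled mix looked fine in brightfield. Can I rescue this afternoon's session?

Yes, you can probably rescue it. The labelled linker is the likely culprit, and the unchanged gel and good unlabelled mix suggest your Rubisco is fine. Four dyes per protein can make a linker sticky and, if they're on lysines, alter the charge it uses for binding. Resuspending the pellet then put aggregates straight into your sample.

1. Spin the labelled stock at about 20,000 g for 10 to 15 minutes. Move the supernatant to a fresh tube, leaving the bottom behind, and recheck its concentration.
2. Make fresh mixes with 0, 1, 2 and 5% labelled linker, keeping total linker constant. Combine labelled and unlabelled linker before adding Rubisco.
3. Compare them in brightfield, and use the lowest fraction you can see whose droplets are round and fuse like the control.
4. Make up the signal with longer exposure, 2 by 2 binning or a wider pinhole. Droplets concentrate the linker, so you may need less label than you expect.

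If even 1% gives jagged bits, or the supernatant has hardly any colour, use unlabelled protein in brightfield or DIC today. That still gives you sizes, fusion and thresholds. I'd postpone quantitative FRAP either way, as heavily labelled linker may move differently.

For the next batch, cut the dye excess to reach 0.5 to 1 dye per protein, remove free dye, and spin before aliquoting.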